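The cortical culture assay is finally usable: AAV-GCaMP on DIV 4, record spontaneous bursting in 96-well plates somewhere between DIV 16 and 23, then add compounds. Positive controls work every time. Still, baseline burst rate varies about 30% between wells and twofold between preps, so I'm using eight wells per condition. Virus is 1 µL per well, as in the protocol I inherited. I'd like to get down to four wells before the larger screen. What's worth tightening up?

I'd tighten the recording age first and express each well's response relative to its own baseline. Bursting changes considerably between DIV 16 and 23, so choose a two-day window, such as DIV 18 to 19. Your variability is ordinary for cortical cultures, and much of it should cancel with pairing.

Let plates equilibrate for 15 to 20 minutes at controlled temperature and pH, then record five to ten minutes before and after addition, aiming for at least 20 baseline bursts. Feed at a fixed interval beforehand, such as 24 hours, and add compounds in a small, constant, prewarmed volume with matched DMSO. Remix cells often while plating, and fill the outer wells with sterile water.

Keep the virus dose if the cells look healthy, but convert it to genome copies per cell and reserve one aliquoted lot for the screen, since 1 µL means something different with each batch.

You can test four wells now by repeatedly subsampling your existing data. With four per group, 80% power needs a difference of about 2.4 standard deviations, so a 10% SD in normalised responses lets you detect roughly a 25% change. If that suffices, go ahead, keeping eight vehicle wells scattered across each plate and confirming hits in independent preps. Otherwise, six wells is a sensible compromise.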